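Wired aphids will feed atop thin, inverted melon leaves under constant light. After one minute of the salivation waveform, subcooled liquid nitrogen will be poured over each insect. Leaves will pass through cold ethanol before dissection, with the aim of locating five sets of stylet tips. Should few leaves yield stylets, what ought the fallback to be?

**Comments**

This draft assumes that a fragile attachment will survive the arrival of a liquid. Liquids can displace what they land on, changing the specimen before inspection. Ionic liquids deposited on thin carbon, for example, can lift it, so that wetting is measured on the underlying support.

Here the pour tends to unseat the aphid and extract its stylets, erasing the marker of the feeding cell. I would freeze through the blade from the outset.

1. Secure leaf and wire to one rotatable holder.
2. Let the aphid grip, then turn it to hang underneath.
3. Pour on the opposite face while recording, and immediately cover with powdered dry ice.
4. Allow 10 to 15 freezes plus dissection spares, because only a third to a half will retain stylets.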